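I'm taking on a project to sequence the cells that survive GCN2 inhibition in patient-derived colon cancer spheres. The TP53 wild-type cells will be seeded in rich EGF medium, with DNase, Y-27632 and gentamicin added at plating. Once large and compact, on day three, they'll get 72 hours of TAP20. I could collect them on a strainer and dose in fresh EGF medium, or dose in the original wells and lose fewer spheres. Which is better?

The usual objection would be that fed cells won't depend on GCN2, but large, compact spheres set up internal shortages without my help. The more important difference between my options is that one carries a recovery treatment forward into the selection. Surviving tells me little if something else in the dish is holding death off, because the vulnerable cells get collected along with the tolerant ones.

The original wells will still contain Y-27632, and that can abolish core killing by GCN2 inhibition. I could pay to sequence an essentially unselected population and describe it as drug-tolerant. The finding rests on few cultures and one inhibitor, and the wider results are mixed, so I shouldn't assume it either way for this patient.

I'll use the strainer, rinse well, and seed extra to cover losses. Before sequencing, I'll split a batch four ways, into vehicle and 5 µM TAP20, each with or without fresh Y-27632. The vehicle pair should tell me whether withdrawal harms or loosens the spheres. At 72 hours I'll score cores separately from rims and confirm apoptosis with cleaved PARP.

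These cells have the wild-type TP53 that the response seems to need, so two negative drug arms would send me to check inhibition of starvation-induced ATF4. I won't strengthen the selection by cutting glutamine, since labs disagree over whether the inhibition then kills or rescues. I'll sequence survivors only from a condition where I've seen drug-induced core death.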